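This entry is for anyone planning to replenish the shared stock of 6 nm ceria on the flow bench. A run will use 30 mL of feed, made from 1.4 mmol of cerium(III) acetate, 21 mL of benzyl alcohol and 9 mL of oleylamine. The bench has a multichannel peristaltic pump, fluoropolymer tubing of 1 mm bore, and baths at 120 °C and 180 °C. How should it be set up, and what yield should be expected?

Yield figures from this bench come from particles that form in the hot tube and reach the receiver. This feed clogs the tube if pumped by itself, so steady collection depends on adding a stream of water.

1. Dry the hydrated salt for 10 minutes at 130 °C and stir it into the solvents at room temperature, to keep feeds consistent.
2. Lay 3 m of tubing in the cooler bath, 3 m in the hotter one and 3 m at room temperature, so that the product cools before collection.
3. Tie the outlet into a vented receiver behind a shield in the hood, because steam can make it spit.
4. Pump precursor at 2 mL/min and water at 1.5 mL/min through an unheated T-fitting. This is the essential step, as it prevents blockage.
5. Leave the water running when it boils, since boiling is normal in this procedure.
6. Wash three times with ethanol and cyclohexane to remove the reaction liquid, then vacuum-dry at room temperature.
7. Expect about a quarter of a gram. Only about 80% is oxide, so label the stock with its oxide content from thermogravimetry.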